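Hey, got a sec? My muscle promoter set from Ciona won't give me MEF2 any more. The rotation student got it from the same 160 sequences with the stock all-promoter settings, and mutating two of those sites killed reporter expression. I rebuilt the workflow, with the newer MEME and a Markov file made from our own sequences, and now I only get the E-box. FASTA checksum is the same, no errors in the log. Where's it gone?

My bet is the new Markov file. If it was built from those same 160 promoters, especially at a high order, it has learned the AT-rich words in the MEF2 site as background, so they no longer look surprising. The more GC-rich E-box survives that. Your mutagenesis still says the sites matter.

The quickest test is to run the new MEME twice, changing only the background: once with the student's all-promoter file and once with yours. If MEF2 returns with the old one, keep it, or rebuild from all Ciona promoters using fasta-get-markov at order 2, with the same window and masking. Keep both runs in the workflow and pool their motifs, since either background can hide some. Then control for composition by checking each motif's enrichment against dinucleotide-preserving shuffles, its position and its conservation.

If it's missing from both, compare the command lines recorded in the two meme.txt files, since settings and defaults may have changed. Use -dna -revcomp -mod zoops -nmotifs 10 -minw 6 -maxw 15, and set -markov_order explicitly to match the old run. Asking for too few motifs could leave you with just the E-box. Check too that the workflow doesn't mask low-complexity sequence after the checksum step, as that can remove AT-rich sites. If all that matches, rerun the old MEME version.

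As a fallback, test the JASPAR MEF2 matrix with SEA against non-muscle promoters of similar GC content. Keep your two validated sites as a FIMO positive control for future rebuilds.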